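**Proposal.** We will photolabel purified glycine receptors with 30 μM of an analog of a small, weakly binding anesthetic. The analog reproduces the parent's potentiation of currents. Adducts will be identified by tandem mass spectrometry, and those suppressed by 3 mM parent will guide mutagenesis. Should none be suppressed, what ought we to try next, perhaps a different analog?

**Review.** One might fear that the photoreactive group abolishes activity, but the analog still potentiates. My concern is that everything passes through one gate. If real cases can fail there, an empty output may reflect the gate. In brain imaging, cortex darkened by recording equipment can fall below a brightness cutoff and seem inactive without ever being tested.

Your cutoff is protection, and you could abandon a useful probe along with its true sites. A genuine site can stay labeled under a 100-fold excess. The evidence is limited, and tighter probe binding or joint occupancy are only possible explanations.

Please call such adducts unresolved and examine them before commissioning new chemistry. Titrate at 3, 10, 30 and 100 μM, then repeat competition at the lowest measurable probe concentration. Any protection would raise a site's rank. If none appears, pursue reproducible, saturating sites with structural or functional support. Dock both molecules, allowing the pocket to sit one or two helical turns away, and test whether mutating its lining alters potentiation.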